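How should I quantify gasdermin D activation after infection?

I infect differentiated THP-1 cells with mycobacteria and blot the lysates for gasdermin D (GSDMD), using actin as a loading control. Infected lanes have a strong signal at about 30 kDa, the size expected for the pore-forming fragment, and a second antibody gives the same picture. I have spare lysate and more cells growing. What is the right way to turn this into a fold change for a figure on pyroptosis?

Best answer: Your identification rests on size and antibody agreement, and in these cells neither is enough. Mycobacteria-infected THP-1 cells can produce two bands at 30–32 kDa, with only the upper matching the pore-forming fragment. Different antibodies can recognize both. Boxing them together inflates the signal by a factor of 1 + lower/upper intensity, so equal bands double your answer.

Rerun the samples beside a known source of the fragment.

1. Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes, and lyse them.
2. Load this reference, your infected samples and time-matched uninfected samples on one 12% Bis-Tris gel at 20 µg per lane. Use a long run and a short exposure to distinguish bands 1–2 kDa apart.
3. Find the band level with the reference. This is the decisive step, so don't simply pick the top one. If you are unsure, mix reference and sample in one lane. Without a reference, you can claim only "an approximately 30 kDa GSDMD fragment."
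4. Divide the matching band by actin, then by the same ratio for uninfected cells. If their signal is at background, stop at band/actin. Measure any second band separately and label it unassigned, since its activity is unknown.
5. Before connecting either band with virulence, include a nonpathogenic species. Even M. smegmatis can produce both.
6. Before writing "pyroptosis," test whether GSDMD knockout or inhibition reduces LDH release or dye uptake. Confirm comparable bacterial uptake, and check that any inhibitor still blocks LPS plus nigericin killing after an equally long incubation. Cells can cleave GSDMD and die by another route.

Evidence for the doublet is limited to one cell line, so let your own gel decide. If good separation leaves one band aligned with the reference, ordinary densitometry will do.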